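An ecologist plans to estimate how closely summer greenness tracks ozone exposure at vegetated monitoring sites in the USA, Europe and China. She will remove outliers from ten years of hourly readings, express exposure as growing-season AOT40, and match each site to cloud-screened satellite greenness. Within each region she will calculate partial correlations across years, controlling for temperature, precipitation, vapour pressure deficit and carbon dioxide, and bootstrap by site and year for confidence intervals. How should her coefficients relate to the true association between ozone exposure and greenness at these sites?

Her coefficients should be reasonable estimates of the true association between ozone exposure and summer greenness, after adjustment for weather and carbon dioxide. They should have the right sign and roughly the right size wherever the association is strong enough to detect, although measurement noise will tend to pull them a little towards zero.

One might wonder whether AOT40 shapes the result, because it sums only the excess above 40 ppb and so emphasises high-ozone hours. For that to change her conclusion, another sensible index would have to rank the years quite differently, or the sites would have to exceed the threshold so rarely that AOT40 hardly varied. Neither is likely here. Growing-season daytime ozone commonly passes 40 ppb in all three regions, and a summer with a high AOT40 generally has a high daytime mean as well. Correlation is also unaffected by the scale of an index. Switching to another concentration measure would therefore probably shift the coefficients slightly while preserving the pattern. The threshold also suits the biology, since leaves can detoxify much of a low ozone dose.

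The rest of the design supports this reading. Cloud screening removes spurious dips in greenness, and the covariates account for the main weather conditions that influence both ozone and plants. Ten years gives an imprecise estimate at any one site, but combining many sites steadies the regional value, and her bootstrap intervals will indicate the remaining uncertainty.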